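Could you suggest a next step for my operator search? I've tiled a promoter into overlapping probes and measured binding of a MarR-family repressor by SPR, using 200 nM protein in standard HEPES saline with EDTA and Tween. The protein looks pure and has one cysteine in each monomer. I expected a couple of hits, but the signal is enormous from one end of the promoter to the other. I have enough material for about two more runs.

Most people would start with less protein, more salt or competitor DNA. None of those reverses oxidation, which you should rule out first. Your lone cysteine may be coupling dimers into heavy multimers whose signal swamps the operator.

Spend the next run on pre-reduced protein, still at 200 nM, with fresh 1 mM DTT in the sample diluent and running buffer. Hold everything else fixed. Should just a few hits survive, map those and keep DTT from then on. The precedent is limited, so if nothing shifts, explore electrostatics, aggregation and chip binding.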